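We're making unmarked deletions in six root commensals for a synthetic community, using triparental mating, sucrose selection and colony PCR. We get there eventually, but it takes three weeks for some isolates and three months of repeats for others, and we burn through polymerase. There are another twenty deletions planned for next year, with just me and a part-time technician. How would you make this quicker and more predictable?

I'd spend two weeks establishing conditions for each isolate, then make the deletions in batches. Months of repeats usually mean poor transfer or leaky sucrose selection, and your notes should show which step stalls.

For poor transfer, replace triparental mating with a DAP-dependent donor such as WM3064 or MFDpir (0.3 mM DAP), which you remove simply by omitting DAP. Titrate the antibiotic for each isolate and compare donor to recipient ratios of 1:5, 1:1 and 5:1. If an Agrobacterium isolate accepts replicating plasmids but still gives no verified integrants, try a replicating pVS1 vector to allow more time for recombination. Put FRT-flanked resistance and GFP between the arms, and sacB and a red reporter outside. Grow without selection, plate on antibiotic plus sucrose, and PCR green-only colonies. Flp then removes the markers, leaving a small scar.

For counterselection, spot dilutions of confirmed integrants on salt-free medium with 0, 5, 10 and 15% sucrose at 25 to 28°C. Look for at least a hundredfold drop. Where that fails, switch to I-SceI cutting or mutant pheS with 4-chlorophenylalanine.

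To save polymerase, patch sucrose survivors with and without antibiotic, and test only 8 to 16 sensitive colonies, using flanking primers in 10 µL Taq reactions. Use equal arms of about 1 kb and carry forward two independent integrants, ideally one through each arm. If 30 or so resolved colonies are all wild type, suspect a fitness cost and pick the small, late ones.

Order all twenty constructs together if you can afford synthesis, and run four to six at a time, starting with the difficult isolates while your technician handles plates and patching. Freeze every integrant so that a failed resolution never costs another mating.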